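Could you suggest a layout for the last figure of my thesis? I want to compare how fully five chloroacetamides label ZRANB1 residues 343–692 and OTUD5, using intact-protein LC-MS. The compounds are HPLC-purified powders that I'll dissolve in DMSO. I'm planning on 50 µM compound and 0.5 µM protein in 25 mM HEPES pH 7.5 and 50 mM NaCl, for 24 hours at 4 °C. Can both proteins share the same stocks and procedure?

Yes, they can. These two need separate thought when the compounds arrive as crude reaction mixtures quenched with hydroxylamine. In that setting your ZRANB1 construct loses its MS signal and OTUD5 does not, going by experience with screens rather than a controlled study. Your stocks are made from purified powders, so no quench reaches either protein, and there is none to affect stability or detection.

Dissolve each compound at 5 mM and dilute it a hundredfold into the protein solution, giving 50 µM compound and 1% DMSO. Give each protein its ordinary matched DMSO control, and use your normal number of replicates. After the incubation, acquire and deconvolute the spectra, then assign the adducts from their expected mass shifts. For a chloroacetamide, that shift is the compound's mass minus that of HCl.

Calculate labelling as adduct intensity divided by the summed intensities of modified and unmodified protein. Go ahead with your shared procedure, and plot the five compounds as paired bars for ZRANB1 and OTUD5.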